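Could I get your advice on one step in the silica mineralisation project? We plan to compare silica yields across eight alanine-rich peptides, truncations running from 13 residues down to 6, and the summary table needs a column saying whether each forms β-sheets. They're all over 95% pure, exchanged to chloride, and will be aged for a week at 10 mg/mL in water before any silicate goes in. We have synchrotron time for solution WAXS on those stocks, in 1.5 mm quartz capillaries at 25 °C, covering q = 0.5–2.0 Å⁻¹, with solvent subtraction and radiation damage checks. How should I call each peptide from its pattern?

The familiar test is a sharp reflection near 4.7 Å (q ≈ 1.34 Å⁻¹), ideally with a partner near 10 Å, so the question is whether your peptides could form sheets and still fail it. Weak signal is one possibility, since 10 mg/mL is only 1% peptide on the flank of the water peak. However, a synchrotron with careful subtraction should reveal substantial ordered assembly. Counterions and impurities could shift assembly too, but your purity, chloride exchange and common ageing largely deal with that.

The alanine content matters much more. The 10 Å spacing reflects bulky side chains, whereas methyl groups let sheets stack at about 5.3 Å. Such tight stacks often lock into three-dimensional register, as in polyalanine and some silks. The strands remain about 4.7 Å apart, but that reflection can be weak or absent, with the intensity appearing near 4.35 Å instead. The usual test could therefore reject your best-ordered sheets, and because packing may change with length, it could create a false trend against silica yield.

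Could helices mimic this pattern? Packed alanine helices can also scatter near 4.3 Å, so that peak alone is ambiguous. They should, though, give a strong reflection near 7.4 Å (q ≈ 0.85 Å⁻¹), which your range covers, and peptides this short are unlikely to favour them.

I would call a peptide β-sheet if it shows either the conventional sharp 4.7 Å reflection or the alanine pair near q = 1.18 and 1.44 Å⁻¹, often supported by a third peak near 1.7 Å⁻¹. Record which pattern you saw. Enter featureless curves or broad halos as “no ordered β-sheet detected”, since small or sparse sheets could escape notice. For any lone or unassignable peak, check the aged stock by FTIR for a band near 1625 cm⁻¹ before filling in the column. I am confident in this rule, though less sure how many of your eight will adopt the tighter packing.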